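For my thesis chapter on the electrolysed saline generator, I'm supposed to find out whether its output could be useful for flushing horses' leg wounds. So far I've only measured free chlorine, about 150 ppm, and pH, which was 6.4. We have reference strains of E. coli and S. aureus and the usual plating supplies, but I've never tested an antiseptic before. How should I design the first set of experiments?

Start with a quantitative suspension test, with and without wound-like soil. At 150 ppm and pH 6.4, your chlorine is mostly hypochlorous acid and should kill clean bacteria quickly, so the real question is how much activity survives exudate.

1. Suspend overnight colonies of each strain in saline to about 10^8 CFU/mL, roughly 0.5 McFarland. Avoid broth here, since it consumes chlorine and counts as soil.

2. Validate your neutralizer first. Mix one part product with nine parts 0.5% sodium thiosulfate in buffer, then add a countable inoculum. Recovery from this, and from neutralizer alone, should be close to that from saline.

3. Mix 0.1 mL of bacteria with 0.1 mL of soil, wait two minutes, then add 0.8 mL of fresh product. Compare no soil, 3 g/L albumin, 10% horse serum, and 2 g/L peptone plus 0.3 g/L albumin, as final concentrations. The last mimics the chlorine-consuming peptides in exudate, which albumin alone lacks. For its stock, dissolve 3 g/L albumin in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride at pH 7.2, and filter-sterilize. It only approximates acute human exudate, so check it against filtered equine wound fluid if you can.

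4. At 30 seconds and one, five and 15 minutes, transfer 0.1 mL into 0.9 mL of neutralizer. After five minutes, dilute tenfold in series and plate in duplicate, including the undiluted neutralized sample. Count after 24 and 48 hours at 37 °C.

5. Include saline as the untreated control and 0.05% chlorhexidine as a veterinary comparator. The latter needs its own validated neutralizer, usually lecithin with polysorbate 80.

6. Repeat on three days with fresh cultures and batches, recording chlorine, pH and temperature. Calculate log reductions against saline, taking 5 log as a demanding benchmark. Report blank plates as below the detection limit, which is 100 CFU/mL for one 0.1 mL plate here.

Practise once with saline alone to get the timing and dilutions right. If serum or peptone abolishes the kill, try larger volumes or repeated doses, which better resemble flushing.

If results are promising, move on to storage stability, Pseudomonas, Streptococcus zooepidemicus and biofilms. Then compare it with saline irrigation on equine cadaver tissue and check fibroblast toxicity, since suspension tests alone can't show that it is safe or helps healing.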